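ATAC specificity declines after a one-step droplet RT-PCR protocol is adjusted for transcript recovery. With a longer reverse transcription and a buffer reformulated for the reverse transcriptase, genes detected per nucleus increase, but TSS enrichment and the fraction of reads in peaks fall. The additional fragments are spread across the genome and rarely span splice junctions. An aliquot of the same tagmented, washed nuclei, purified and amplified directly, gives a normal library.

Most likely, Tn5 that survived washing is cutting again in the droplets. The RT buffer supplies magnesium while lysis exposes closed chromatin, which explains why direct purification gives a normal library.

Keep the new conditions and add 1 µM unamplifiable decoy duplex to soak up Tn5, plus 0.5 µM 3′-blocked, adapter-complementary oligo to stop free adapters priming (final droplet concentrations). Check that ATAC specificity recovers and RNA and barcoding hold up.

Run these side by side:

- Spike lambda DNA into additive-free droplet mix. Tn5 insertions in lambda confirm carryover. Stop with 20 mM EDTA and wash twice, though some Tn5 can persist.
- Omit reverse transcriptase. If the background disappears, suspect cDNA, which from nuclei is largely unspliced, and separate the libraries using a biotinylated RT primer.
- Process untagmented nuclei. ATAC product indicates genomic mispriming, so reduce primers and use a hot-start polymerase.

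If carryover persists, halve the Tn5 or reduce detergent to keep nuclei intact through RT. Failing that, lower the magnesium or use the original RT time.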